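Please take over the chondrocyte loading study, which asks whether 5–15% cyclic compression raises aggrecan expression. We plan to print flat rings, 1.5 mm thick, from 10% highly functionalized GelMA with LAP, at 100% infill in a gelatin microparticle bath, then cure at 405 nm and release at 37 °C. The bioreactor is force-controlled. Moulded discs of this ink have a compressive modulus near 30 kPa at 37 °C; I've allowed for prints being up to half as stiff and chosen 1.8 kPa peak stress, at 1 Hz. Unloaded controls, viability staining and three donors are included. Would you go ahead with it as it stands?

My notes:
The question is framed in strain, but the machine sets force, so the dose depends on the stiffness of the actual rings. At 30 kPa, 1.8 kPa gives 6%, and at 15 kPa it gives 12%. We pass 15% once the modulus drops below 12 kPa. That leaves little room beyond the allowance already made.

Light penetration doesn't worry me much, since 405 nm should cure through 1.5 mm with LAP. Highly functionalized GelMA, properly crosslinked, will hold together at 37 °C. Nutrient supply is also reasonable at this thickness, especially with an open centre, and the viability stain covers it. The ring shape only requires calculating force from the annular area.

What bothers me is borrowing the modulus from moulded discs. In a microparticle bath, each filament is laid among gelatin particles and water. Particles get trapped within and between strands, then melt out on release, leaving pores and incomplete bonds even at a nominal 100% infill. Meanwhile the ink can be diluted, and LAP can diffuse into the bath before curing. GelMA stiffness falls steeply with polymer concentration and crosslinking, so these effects compound. The prints could plausibly be several times softer than the discs, and nothing measured so far limits the loss to half.

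At 6 kPa, for example, the nominal strain would be 30%, with creep under repeated loading adding to it. That could suppress aggrecan or injure cells, and I might attribute the outcome to moderate compression. Unloaded controls and three donors wouldn't expose the error, and cells can stain as viable while being overstrained.

I wouldn't start with 1.8 kPa fixed. I'll first compress a few cell-laden rings, printed, cured and released exactly as planned, in medium at 37 °C and 1 Hz, and set the force that gives about 10% measured strain once cycling settles. Excessive softness is only a risk, but I think it likely enough to justify an afternoon's calibration before committing donor cultures.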